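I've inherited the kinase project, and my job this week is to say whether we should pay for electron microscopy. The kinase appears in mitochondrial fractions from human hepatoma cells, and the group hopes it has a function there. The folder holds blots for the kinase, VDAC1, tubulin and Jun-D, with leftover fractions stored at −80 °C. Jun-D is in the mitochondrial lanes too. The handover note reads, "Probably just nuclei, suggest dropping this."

Dropping the project would hang entirely on Jun-D being exclusively nuclear, and I can't assume that. Like c-Jun, it has a mitochondrial pool in some human cells, HepG2 among them. These blots fit either clean or dirty fractions. Densitometry won't rescue them, since I have no established mitochondrial share to subtract.

What I need is histone H3, which will track actual chromatin. I'll thaw all three fractions and load 20 µg apiece. At roughly 17 kDa, H3 is easy to lose, so I'll keep the dye front and use 0.2 µm membrane. Unless the nuclear lane lights up strongly, I won't interpret anything.

If the mitochondrial lane has clear H3, nuclei could explain the kinase, and I'll refractionate more gently before deciding. If a long exposure shows next to none, with VDAC1 enriched and tubulin weak, the fraction passes despite Jun-D and I'll recommend the microscopy.

Even then, the kinase could be on co-pelleting endoplasmic reticulum. I'll ask for immunogold counts against a secondary-only control before calling it mitochondrial.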